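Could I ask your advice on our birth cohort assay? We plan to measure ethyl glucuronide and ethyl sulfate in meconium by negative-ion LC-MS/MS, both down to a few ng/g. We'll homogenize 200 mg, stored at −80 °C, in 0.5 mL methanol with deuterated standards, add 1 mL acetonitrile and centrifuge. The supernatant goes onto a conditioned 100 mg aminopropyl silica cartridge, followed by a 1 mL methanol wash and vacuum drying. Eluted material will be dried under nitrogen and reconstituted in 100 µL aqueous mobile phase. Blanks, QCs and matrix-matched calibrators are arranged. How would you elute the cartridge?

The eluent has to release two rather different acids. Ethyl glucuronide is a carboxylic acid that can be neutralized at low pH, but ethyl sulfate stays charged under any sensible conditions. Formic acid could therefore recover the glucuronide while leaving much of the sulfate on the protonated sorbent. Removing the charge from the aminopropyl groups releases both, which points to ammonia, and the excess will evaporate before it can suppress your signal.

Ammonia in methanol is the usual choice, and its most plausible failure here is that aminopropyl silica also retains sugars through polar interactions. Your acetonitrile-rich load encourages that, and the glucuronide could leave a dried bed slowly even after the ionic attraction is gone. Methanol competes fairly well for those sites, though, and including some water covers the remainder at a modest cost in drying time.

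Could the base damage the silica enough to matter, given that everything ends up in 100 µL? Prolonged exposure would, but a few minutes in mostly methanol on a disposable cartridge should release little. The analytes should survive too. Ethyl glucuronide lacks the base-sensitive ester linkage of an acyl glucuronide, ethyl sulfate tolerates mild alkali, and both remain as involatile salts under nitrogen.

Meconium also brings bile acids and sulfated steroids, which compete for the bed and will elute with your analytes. Can you afford that at a few ng/g, with the whole eluate concentrated into 100 µL? The analytical column may separate the less polar material, but I can't assume that for every anion in meconium, and deuterated standards cannot uncover a buried peak. The cartridge needs to separate as well as release, so I would collect two fractions with a wash between them.

Take ethyl sulfate off first with 1 mL of freshly mixed ammonium hydroxide (25% stock) and acetonitrile, 5:95. Follow with 1 mL of 1% formic acid in methanol and 1 mL methanol, both discarded. Dry for three minutes, then collect ethyl glucuronide with 1 mL of 3% formic acid in methanol. Combine the fractions only after evaporation, as they would otherwise form ammonium formate and suppress your signal.

I couldn't have calculated those solvents and strengths, which rest on limited experimental results. With meconium, methanolic ammonia tends to give large interferences even though standards look excellent. Acetonitrile keeps the impurities and glucuronide on the bed, and the 1% acid wash, used after that step, removes impurities while sparing the glucuronide. The margin may shift between sorbent brands, so run every fraction from a spiked meconium sample before starting the cohort.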